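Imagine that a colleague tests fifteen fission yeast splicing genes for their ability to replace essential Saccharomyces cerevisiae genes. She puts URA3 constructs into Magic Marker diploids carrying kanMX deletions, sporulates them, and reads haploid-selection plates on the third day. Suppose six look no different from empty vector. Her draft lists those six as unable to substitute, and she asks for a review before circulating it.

Most people would first repeat the plating and accept a second blank as confirmation. However, a repeat can miss the same rescue again. With other donor genes, Magic Marker plating can lose around a third of real rescues, partial ones among them, and it can even miss yeast's own gene. Not every lab sees the same thing, so she should find out how her strains behave.

She should replate a few of the six alongside empty vector and the native gene, adding plates with more cells and a longer incubation, and dissect tetrads in parallel.

For the tetrads, she needs the ordinary heterozygous deletion strains, each transformed separately with the construct and the two controls. She can grow them overnight without uracil, wash twice in water, and sporulate for five days at 1–1.5 OD600 units per mL in 2% potassium acetate. She should dissect onto nonselective medium, where wild-type spores also grow, and wait about a week for small colonies.

Empty vector should yield two survivors per tetrad at most, while rescue yields some tetrads with three or four. Three is enough. After replica-plating onto YPD with G418 and onto 5-FOA, she should count any spore that grows on the first and fails on the second, as it carries the deletion and depends on the plasmid. If these colonies are consistently smaller than the native-gene rescues, the rescue is partial. A gene belongs on her negative list when both controls behave and plenty of wild-type spores grow without uracil, but no deletion spores are rescued.

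If either plating routine agrees with the tetrads and the native controls pass, she can rescreen that way and dissect the negatives that matter most. If rescue appears only in tetrads, or she skips the comparison, she should dissect all six and revise the draft from those results.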